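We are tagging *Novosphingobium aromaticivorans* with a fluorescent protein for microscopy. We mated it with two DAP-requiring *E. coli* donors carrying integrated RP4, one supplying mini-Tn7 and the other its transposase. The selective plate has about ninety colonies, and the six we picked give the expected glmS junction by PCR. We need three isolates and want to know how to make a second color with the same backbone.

Each integrant requires both plasmids to arrive and transposase to act before they disappear. The expected colony count is that joint frequency times the recipients plated. When the product falls near zero, as it can in wild-type *Rhodobacter sphaeroides*, an extra conjugal helper or transposase pre-expression is warranted.

Your plate already shows a product far above the three you need, with correct junctions. Repeat the same three-strain mating for the second color, select without DAP, and confirm three isolates by junction PCR and fluorescence. Neither addition is needed.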